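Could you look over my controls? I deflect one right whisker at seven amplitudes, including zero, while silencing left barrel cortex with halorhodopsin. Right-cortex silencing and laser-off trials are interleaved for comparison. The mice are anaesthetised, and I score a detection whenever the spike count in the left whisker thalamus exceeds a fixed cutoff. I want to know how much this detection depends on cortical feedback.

Your detections are thalamic spike counts under anaesthesia, so the mouse makes no choice. When animals report a stimulus, silencing can push them toward "no" contralaterally and "yes" ipsilaterally, and bilateral trials are needed to try to cancel that bias. Labs differ on this, so test for it if you move to behaviour.

Here there is no report to bias, so go ahead as planned. Confirm suppression by recording, then compare left-cortex silencing with both controls at each amplitude, using the zero-amplitude trials to account for changes in baseline firing.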